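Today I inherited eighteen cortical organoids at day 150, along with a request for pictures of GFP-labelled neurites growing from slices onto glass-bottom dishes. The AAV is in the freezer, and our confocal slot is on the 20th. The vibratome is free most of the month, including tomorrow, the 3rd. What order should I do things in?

Counting back five days puts plating on the 15th, and that must be my cutting day too. Slicing tomorrow and transducing the floating sections would look efficient, but I could end up with labelled tissue that will not adhere. Waiting may cost some central tissue. That is acceptable, because the necrotic part usually falls away while the rim still grows out.

On the 13th, I add virus to the intact organoids, which should label cells near the edge.

On the 14th, I start the overnight poly-D-lysine at 0.1 mg/mL.

On the 15th, the rinsed, dried dishes get Matrigel for one hour at 37°C and a saline wash. I cut 250 µm sections from 3% low-melt agarose in ice-cold buffered saline, give them two hours in the incubator, and plate them straight away, rings included.

On the 17th, I change the medium and see whether they hold. Processes should appear by about the 19th.

After imaging on the 20th, I will stain for neuronal and glial markers, since some green fibres may belong to astrocytes.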